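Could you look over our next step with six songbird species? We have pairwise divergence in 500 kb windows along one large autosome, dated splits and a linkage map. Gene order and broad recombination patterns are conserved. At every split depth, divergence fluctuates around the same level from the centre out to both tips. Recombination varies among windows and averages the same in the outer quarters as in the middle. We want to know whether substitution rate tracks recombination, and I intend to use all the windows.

Go ahead with all the windows. A whole-chromosome analysis can mislead when the ends both recombine heavily and diverge faster, because that contrast can outweigh a negative relationship inside. Your ends are elevated in neither respect, so removing them would mainly cost you precision.

Calculate the covariance between divergence and recombination for each species pair, and plot it against split time. The slope estimates twice the covariance between substitution rate and recombination. A rising line indicates faster substitution where recombination is higher, and a falling line indicates slower substitution. Stay with covariance, since the growing spread of divergence distorts correlations.

For confidence intervals, resample genomic blocks, applying each draw to all pairs. Pairs that span the same node carry almost the same information. Before proposing a mechanism, see whether exon density or GC content explains the trend, and compare its size with present-day diversity–recombination covariances to judge whether ancestral population size could account for it.

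Reports of end effects vary, so inspect the profiles afresh for any chromosome you add.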